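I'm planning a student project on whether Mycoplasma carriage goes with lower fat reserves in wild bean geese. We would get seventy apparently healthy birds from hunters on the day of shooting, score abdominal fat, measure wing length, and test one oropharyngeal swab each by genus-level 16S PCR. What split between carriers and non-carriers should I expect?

Your split depends on an unstated step, from "absent at this site" to "absent from this animal". Wherever a microbe is concentrated in one organ system, testing a different one shrinks the positive group and fills the negative group with unrecognised carriers.

That is what the oropharynx will do for you. Although many bird mycoplasmas live in the airways, the goose ones are found mainly around the cloaca and reproductive tract. Expect only a handful of positives, perhaps three, with most of the other birds wrongly labelled. Your student would be comparing carriers largely with carriers, and could easily conclude that carriage has no relation to fat.

Take cloacal swabs instead. Geese needn't be farmed or ill to be positive there, and you might get around fifty positives and twenty negatives. The supporting data are sparse, so trust the direction more than those numbers, and plan for the negatives being the smaller group. Before opening each carcass, put a sterile synthetic swab 1–2 cm into the vent and twist it against the lining. Chill it in preservative, freeze it at −20 °C or below that day, and count a bird as negative only if its internal amplification control works.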